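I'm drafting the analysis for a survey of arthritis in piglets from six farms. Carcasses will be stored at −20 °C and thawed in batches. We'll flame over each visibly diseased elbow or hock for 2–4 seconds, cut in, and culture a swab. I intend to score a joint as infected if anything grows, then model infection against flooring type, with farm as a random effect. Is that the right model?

Look at the outcome variable before the model. It credits all growth to an inner compartment, although you get there through an outer layer that has had only momentary treatment. Wherever that layer has protected niches, a positive can simply mean that something survived on the way in.

Piglet hair and skin folds probably act as such niches, and even normal-looking joints from thawed carcasses yield bacteria more often than not. You would overcount infections, and an apparent flooring effect might reflect dirtier skin.

No model can recover information that you haven't collected, so revise the sampling. Clean the site, apply 70% alcohol, let it evaporate, and remove the bottle and wipes before you flame. On limited evidence, expect mixed cultures to fall from around two thirds to around one third. Take a normal-looking opposite joint first, and compare each organism's frequency between affected and control joints, bearing in mind that some controls may be infected. For your outcome, use moderate or profuse pure growth of a known pathogen from a joint with lesions, with histology for doubtful cases.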